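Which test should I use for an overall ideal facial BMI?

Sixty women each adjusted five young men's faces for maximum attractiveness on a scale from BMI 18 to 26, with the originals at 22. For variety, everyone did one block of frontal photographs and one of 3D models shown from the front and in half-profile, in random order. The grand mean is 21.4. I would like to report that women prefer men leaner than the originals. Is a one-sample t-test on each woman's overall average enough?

Split the blocks before testing anything. Frontal photographs tend to draw settings around a unit below 22, whereas two-view models tend to stay near 22. Averaging them can give a convincing overall preference for leanness that holds for only half of your task.

Calculate two means per woman, one for each format, and run a separate one-sample test against 22 on each set. Then calculate d = 3D mean − photograph mean for every woman, and report the average d with its confidence interval. Your randomized blocks suit this paired analysis well. A reasonable advance guess is +1.4 BMI units, although it comes from a narrow set of faces and your own estimate should replace it.

If only the photographs fall below 22, limit the slimming claim to photographs. If the models sit near 22, inspect the single trials for clustering, since haphazard choices between 18 and 26 would also average 22.

Report both optima without declaring either the true one. Viewpoint and rendering both differ between your blocks, and separating them would take an added front-only 3D condition.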